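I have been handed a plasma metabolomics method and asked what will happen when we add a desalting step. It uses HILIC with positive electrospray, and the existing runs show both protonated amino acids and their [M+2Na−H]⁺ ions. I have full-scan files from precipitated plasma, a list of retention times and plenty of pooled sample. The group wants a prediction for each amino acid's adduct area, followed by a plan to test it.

The usual approach is to reason that less sodium means less sodium adduct and mark every compound as falling. That overlooks how strongly sodium suppresses ionization, which is almost total at the top of its band. I need to think of area as proportional to recovery × ionization efficiency × adduct fraction. Even with over nine tenths of the sodium gone, enough may remain to make adducts, and the gain in efficiency can win.

So I will first extract m/z 226.95, the sodium formate cluster, and lay my retention times against it. For polar amino acids eluting after sodium, I predict larger adduct peaks. I predict smaller ones only for the earliest and least polar, such as phenylalanine, leucine and tryptophan. Valine could stay put. The support for this is thin and the mechanism unproven, so I must measure the sizes myself.

I will precipitate 100 µL of plasma with 300 µL of cold acetonitrile and run the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, collecting what passes. Next come 500 µL of methanol and 500 µL of 1:1 methanol and water, each containing 0.0125% ammonium hydroxide. Strong ammonium buffer would undo the job by releasing sodium. I will dry all three fractions together and take them up in 100 µL of 90% acetonitrile.

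Against matched extracts that were only precipitated, I will compare absolute areas, keeping adducts and protonated ions apart. To test my explanation, I will infuse labelled analytes after the column while injecting each extract and a solvent blank, then plot 100 × (extract signal / blank signal) − 100 over time for each ion. If I am right, the negative values at the later amino acids will shrink after desalting.

Since adducts can saturate, I also want eight spiked levels with at least five within ±15% of nominal. An extraction blank will reveal plasticizers. I should warn the group that choline and thiamine may nearly vanish on the cartridge, along with some arginine.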